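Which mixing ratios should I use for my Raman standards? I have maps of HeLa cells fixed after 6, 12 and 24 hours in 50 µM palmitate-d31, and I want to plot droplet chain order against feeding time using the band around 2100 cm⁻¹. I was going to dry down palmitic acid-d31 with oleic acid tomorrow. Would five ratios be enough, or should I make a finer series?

**Best answer:** Change the ingredients first. By 24 hours, your droplets may have an ordered band that even finely spaced fatty acid mixtures won't reproduce, probably because they mix poorly. Such droplets look like almost pure DPPC-d62, despite being mostly neutral lipid.

Make dried spots with zero to eight parts DOPC per part DPPC-d62, in half-part increments. Interpolate their normalized 2000–2300 cm⁻¹ spectra, then fit your droplets with adjustable intensity, background and baseline. Plot the fitted ratio against time, with lower meaning more ordered. Label anything peaking below pure DPPC-d62 as off scale.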